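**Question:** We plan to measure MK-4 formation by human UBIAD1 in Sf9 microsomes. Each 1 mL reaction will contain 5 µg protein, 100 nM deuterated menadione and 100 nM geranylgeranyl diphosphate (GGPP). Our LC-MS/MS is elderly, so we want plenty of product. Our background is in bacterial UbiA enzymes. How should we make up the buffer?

**Best answer:** Vitamin K already in the membranes is the usual concern, but your deuterium label distinguishes new product from that.

Think instead about what you might bring along from related enzymes. A family recipe reflects the substrates it was developed with, and an ingredient that helps with one can hinder with another. For UbiA enzymes the habitual ingredient is magnesium, and here it could cost you signal that you would blame on the instrument.

In UBIAD1 microsomes, added Mg²⁺ stimulates the geranyl and farnesyl diphosphate reactions up to 30 mM, yet suppresses MK-4 formation from GGPP, which is highest with none added. The mechanism is unproven.

Start with 100 mM Tris-HCl, pH 8.5, and 1 mM DTT, which is essential, and add no divalent metal. Results vary between labs, so check your pH optimum and try 0, 0.1, 1, 10 and 30 mM MgCl₂. Supplement only if you see a gain, and repeat the series for any new donor or preparation.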